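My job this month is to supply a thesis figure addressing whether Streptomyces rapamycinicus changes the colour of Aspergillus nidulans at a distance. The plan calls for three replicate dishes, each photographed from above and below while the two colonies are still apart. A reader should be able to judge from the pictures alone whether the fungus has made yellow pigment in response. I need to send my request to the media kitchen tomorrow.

I want a thin fungal colony, because that is where the yellow induced across the gap is easily seen. Routine minimal plates give a heavy mat in which it seems much less obvious, so my figure might suggest no response. I will request nutrient-free agar, plus small amounts of Aspergillus minimal and M79 agars to fill two opposing wells. The fungus will feed from the minimal plug and the bacterium from the M79 plug, for a week at 30°C. Beside each pairing, I will show an identical dish without bacteria, so readers can see which colour depends on the neighbour.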